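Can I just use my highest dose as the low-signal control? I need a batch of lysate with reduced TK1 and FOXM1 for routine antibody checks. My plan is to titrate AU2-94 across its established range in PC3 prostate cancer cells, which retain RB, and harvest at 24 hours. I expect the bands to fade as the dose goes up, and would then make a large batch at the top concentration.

Yes, that is a sound plan. In PC3 cells, a day of AU2-94 over that range lowers E2F targets dose-dependently and produces G0/G1 arrest, so the top concentration is the natural place to collect your lysate.

The drug you have chosen is what settles it. With atirmociclib, RB-proficient prostate cancer cells lose these proliferation proteins at lower doses but regain part of the signal for several of them at 4 µM. Someone making the same control with that compound could end up with stronger bands by adding more drug. AU2-94 gives a steady decline under your conditions, and you have no need for an extra investigation of the top dose.

Seed the cells so that the vehicle wells will still be growing at harvest, and keep the solvent concentration equal throughout. Load equal amounts of protein, use unsaturated exposures and normalise to a total protein stain. Run the titration as planned, then make your large batch at the top concentration and freeze it in aliquots alongside matched vehicle lysate.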